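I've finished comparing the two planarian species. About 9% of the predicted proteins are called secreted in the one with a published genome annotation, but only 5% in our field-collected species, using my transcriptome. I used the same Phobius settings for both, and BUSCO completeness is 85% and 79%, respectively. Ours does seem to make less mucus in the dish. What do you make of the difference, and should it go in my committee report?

My best bet is that the gap comes from comparing a transcriptome with a genome annotation. Assembled transcripts often lack their 5′ ends, which removes the signal peptide while leaving enough protein to be counted. BUSCO can score such proteins as complete, so similar scores don't rule this out. Redundant isoforms, short spurious ORFs and sequences from food or symbionts can also distort your denominator.

I'd check it in this order:

1. Count the ORFs labelled as missing their starts (5prime_partial and internal, if you used TransDecoder), then recalculate using only complete ORFs. A rise towards 9% points to truncation or misplaced starts.

2. Reduce both datasets to one protein per gene, apply the same minimum length and remove obvious contaminants. Define secreted identically, for example as a signal peptide with no additional transmembrane helix.

3. Compare one-to-one orthologues from OrthoFinder or reciprocal best BLAST hits. Where only the published protein is secreted, inspect 20 or 30 alignments. If yours start late, you have your explanation. This is the most convincing test, since even a supposedly complete ORF can begin at an internal methionine. If yours start early, the extra residues can make Phobius call the signal peptide a transmembrane helix. Trim to the closest methionine before that helix and rerun, accepting the change if a signal peptide appears and the orthologue begins nearby.

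4. If the gap persists, assemble public reads from the published species with your pipeline, at similar depth, to compare like with like.

I wouldn't use the mucus as support. Output depends on gland cell numbers, expression and handling, and a few abundant proteins could change it without affecting the fraction of genes encoding secreted products. PAS or lectin staining of size-matched animals would address that more directly.

It can go in the report as a preliminary annotation result. If there's no time for the checks, you could write: "Phobius predicted secretion for 5% of proteins in our transcriptome and 9% in the published genome annotation. These estimates are not yet directly comparable, and I am testing the contribution of incomplete transcripts using full-length orthologues."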